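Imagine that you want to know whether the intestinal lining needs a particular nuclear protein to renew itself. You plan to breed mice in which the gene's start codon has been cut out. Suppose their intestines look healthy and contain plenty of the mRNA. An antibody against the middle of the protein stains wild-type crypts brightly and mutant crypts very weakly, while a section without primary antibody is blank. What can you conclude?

You can conclude that renewal tolerates strong depletion. To go further, you must find out what that weak stain is.

Think about what the mouse still has. The downstream coding sequence is intact, and the message has escaped decay. Such a transcript can supply a little real protein, even with many out-of-frame start codons ahead of the next in-frame one. Ki-67 mutants show residual staining in the intestine, and in a fibroblast line that signal is known to depend on the transcript. Your gene may differ, so you have to test it.

The blank section won't help, because leaving out an antibody cannot reveal its cross-reactions. Finding no peptides by discovery mass spectrometry would not prove absence either. Above all, never subtract the mutant's staining, since that erases the very thing in question.

Obtain an independent null, verify its locus and its lack of transcript and protein, and stain all three genotypes together. Call the weak stain background if it matches the null, and call the protein dispensable only if the null's intestine renews itself.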